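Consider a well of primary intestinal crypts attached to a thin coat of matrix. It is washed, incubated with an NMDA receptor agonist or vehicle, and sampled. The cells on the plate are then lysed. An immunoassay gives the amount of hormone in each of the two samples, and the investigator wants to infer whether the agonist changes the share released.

Let the washed well hold an amount H of hormone and secrete a fraction f. If a fraction r of the cells remains for lysis, the supernatant holds fH and the lysate holds r(1 − f)H. Assuming the lost cells secreted normally and were spun out,

measured percentage = 100f / [f + r(1 − f)].

This equals 100f only when r = 1. With f = 0.05 and r = 0.5, a true 5% reads as about 9.5%. Earlier losses, during washing, shrink H and weaken the signal.

The buffer must therefore preserve attachment. Omitting Mg²⁺, the obvious way to unblock NMDA receptors, can rapidly lower r for established crypts even in calcium-containing saline, although GLUTag cells tolerate it.

It follows that washes and stimulations should default to 1.2 mM Mg²⁺. Since the detachment evidence is limited and unquantified, estimate r yourself from matched field counts across full mock assays at 1.2, 0.6, 0.3 and 0.1 mM. Stimulate at the lowest level that leaves retention, LDH leakage, basal release and forskolin/IBMX responsiveness unchanged. Residual block still makes a negative result inconclusive.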